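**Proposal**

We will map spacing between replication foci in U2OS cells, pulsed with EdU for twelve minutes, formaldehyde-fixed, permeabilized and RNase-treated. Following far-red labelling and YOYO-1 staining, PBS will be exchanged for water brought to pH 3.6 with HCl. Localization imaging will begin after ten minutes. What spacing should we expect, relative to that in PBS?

**Review**

The ruler is applied only after the specimen's surroundings have been changed all at once. Crosslinked structures can move under such treatment, and precise imaging then faithfully records the altered arrangement.

Expect shorter distances, perhaps by 50 nm between neighbours, which would exaggerate clustering. Despite the near absence of salt, fixed nuclei acidified this quickly lose around 40% of their volume. The mechanism is unresolved, and the size may differ in your line.

Please let the acid form on the sample, which distorts much less and yields better localizations. Seal in fresh PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and 10% glucose, allowing three to five hours to near pH 3.7. Compare confocal stacks of the same nuclei before and after, counting foci too, since detecting about 10% fewer can slightly lengthen apparent spacing without any swelling.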